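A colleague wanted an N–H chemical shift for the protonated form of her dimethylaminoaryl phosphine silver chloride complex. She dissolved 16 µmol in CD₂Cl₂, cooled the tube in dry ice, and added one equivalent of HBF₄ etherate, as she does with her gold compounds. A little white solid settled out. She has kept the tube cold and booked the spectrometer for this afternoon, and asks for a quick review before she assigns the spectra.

The white solid is probably AgCl. Its precipitation pulls silver off the phosphine, which then takes the proton. Triflic acid does this even when cold, and HBF₄, though untested, probably shares the risk. A proton-decoupled ³¹P singlet and a P–H proton doublet would confirm the loss. Decoupling matters because P–H and Ag–P splittings can both approach 500 Hz.

She should start again with HCl, whose chloride apparently holds silver in a soluble, phosphine-bound dichloroargentate while nitrogen is protonated. After recording references at −70 °C, she should add 4.0 µL of 4 M HCl in dioxane to a fresh 16 µmol in a dry ice bath, transfer it cold, and reacquire at −70 °C. A featureless phosphorus signal calls for warming to −60 °C and then −50 °C to resolve the Ag–P doublet. Further warming risks decomposition. That doublet, with an N–H near 10 ppm confirmed by ¹H–¹⁵N HSQC, is the result she needs. These temperatures come from a single ligand, so she must check her own sample's stability.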